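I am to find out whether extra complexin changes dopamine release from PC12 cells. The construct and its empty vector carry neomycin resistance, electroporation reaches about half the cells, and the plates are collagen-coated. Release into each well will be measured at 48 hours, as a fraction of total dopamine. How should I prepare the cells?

Uneven seeding is the obvious worry, but dividing by total dopamine covers that.

What bothers me more is altering some cells and measuring them all. Whatever an intervention misses carries on working and hides its effect. When pancreatic cells are genetically killed in very young zebrafish, a remnant, probably too immature to express the killing gene, regrows and can mask the slower recovery under study. My untransfected cells will likewise keep secreting, roughly halving any change, and I might call complexin inert.

In electroporated RBL-2H3 mast cells, 0.6 mg/ml G418 from 24 to 48 hours can lift transfectants from about half to nearly 90%, without the week needed for stable lines. That speed is unexplained, so I can't assume it for PC12. I'll titrate G418 over that window with an EGFP resistance plasmid, scoring live cells by flow cytometry. If they enrich and still secrete normally, I'll select construct and control identically, wash, and assay equal viable numbers.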